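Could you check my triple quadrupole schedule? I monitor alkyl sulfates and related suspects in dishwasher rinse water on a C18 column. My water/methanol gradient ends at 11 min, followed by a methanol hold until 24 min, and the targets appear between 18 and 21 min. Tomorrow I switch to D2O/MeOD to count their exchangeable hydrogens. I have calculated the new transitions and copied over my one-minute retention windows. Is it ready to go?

Open those windows much earlier, from about 9 min to beyond each normal retention time. In D2O/MeOD, surfactants with a polar head and long apolar tail that normally elute in the hold can arrive up to about 10 min sooner, as sharper peaks. Your copied windows could record only baseline, with no full scan to search afterwards. Look first at 11–14 min, but keep the late coverage, because some compounds stay put. The evidence comes from one column type, so inject a late surfactant standard in both eluents before narrowing anything.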